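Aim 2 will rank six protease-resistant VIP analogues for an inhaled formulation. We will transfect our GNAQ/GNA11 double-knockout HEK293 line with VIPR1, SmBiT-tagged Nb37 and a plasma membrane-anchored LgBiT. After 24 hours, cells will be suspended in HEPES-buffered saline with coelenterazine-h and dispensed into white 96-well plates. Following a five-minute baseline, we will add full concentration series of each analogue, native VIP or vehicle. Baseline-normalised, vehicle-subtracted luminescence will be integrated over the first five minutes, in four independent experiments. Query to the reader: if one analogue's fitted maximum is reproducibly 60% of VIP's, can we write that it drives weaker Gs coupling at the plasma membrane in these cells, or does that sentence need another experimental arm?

Start with what makes the light. Nb37 recognises an open form of Gαs that appears while a receptor is activating it. When Nb37 gathers at the plasma membrane, its SmBiT meets the anchored LgBiT and forms a working luciferase. For this to report coupling, the signal must come from the right G protein, in the right place, and be comparable between ligands.

VIPR1 can also engage Gq and G11, but your cells lack both, so neither they nor their downstream signals can explain the difference. The anchor supplies the location, because Nb37 recruited to internal membranes should contribute little. The readout also sits close to the receptor, without the amplification that can make a partial agonist look full in a cAMP assay. Nb37 can stabilise the state it detects, but every ligand faces the same sensor, so the comparison remains fair.

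Next, consider whether something else could lower the maximum. Weaker affinity or peptide sticking to plastic would mainly move the curve to the right, and a full concentration series separates that from a lower plateau. Protease resistance should matter little over five minutes in buffer, and would tend to favour the analogue anyway. Differences in cell number and the fading of coelenterazine are handled by your baseline and vehicle corrections, while four independent experiments guard against one odd transfection.

Finally, an analogue might act more slowly or drive receptors off the surface sooner. Either could shrink the integrated signal, but both would still mean less Gs activation at the surface during that window. An internalisation arm would help explain why coupling is weaker, which your sentence does not claim to do.

Yes, you can write it without another arm, and I am fairly confident of that reading. Say that the analogue drives weaker plasma membrane Gs coupling in these cells, reaching 60% of VIP's maximal Nb37 recruitment over the first five minutes.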